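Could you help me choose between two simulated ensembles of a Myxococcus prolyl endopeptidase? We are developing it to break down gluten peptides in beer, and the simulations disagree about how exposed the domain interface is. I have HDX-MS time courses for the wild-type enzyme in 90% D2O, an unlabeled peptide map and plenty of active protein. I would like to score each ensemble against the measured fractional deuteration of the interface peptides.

Measured deuteration is reduced by back-exchange to a different degree in every peptide, so your scores depend on each interface peptide having its own fully deuterated mass. The standard soak in denaturant may destroy some of those peptides. A protease can cleave itself even in 6 M guanidine, and even if it favors short substrates, perhaps because the last active molecules attack the unfolded ones. No later change to the quench will undo that.

1. Treat one aliquot of folded enzyme with a tight-binding active-site inhibitor. Try a 13-fold molar excess for 30 minutes at 25 °C, then verify inhibition by assay.
2. Give a second aliquot only the solvent. A covalent inhibitor can remove the catalytic peptide from its expected mass, so you need this aliquot too.
3. Hold both for about three hours at 25 °C in deuterated buffer containing reductant and 6 M deuterated guanidine, at a final 90% deuterium.
4. Quench and run them exactly as you did the time courses, for instance at pH 2.5 with 2 M guanidine and 20 mM DTT.
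5. Compare intensities with your unlabeled map. Loss of peptides containing proline or alanine, prevented by inhibitor, indicates self-cleavage. Loss from both aliquots suggests incomplete inhibition, aggregation or altered digestion. Shared peptides should agree in centroid.
6. Calculate 100 × (m − m0)/(mFD − m0) from the labeled, unlabeled and fully deuterated centroids, respectively. Use inhibited mFD values for vulnerable peptides and the uninhibited value for the catalytic peptide, provided it survives.
7. Score both ensembles against those percentages. List peptides lacking a control as uncorrected, and leave them out of this absolute comparison.

The precaution rests on a qualitative observation in one enzyme, and the dose is only a starting point. Your two aliquots will show whether your protein is affected.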